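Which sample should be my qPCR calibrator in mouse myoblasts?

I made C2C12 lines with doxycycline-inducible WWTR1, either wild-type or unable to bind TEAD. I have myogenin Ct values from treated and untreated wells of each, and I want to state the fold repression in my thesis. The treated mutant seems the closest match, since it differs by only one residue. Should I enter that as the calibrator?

Calibrate both constructs against an induced GFP line made with the same vector. Run all three together, calculate log2(treated/untreated) for each, and subtract the GFP value from the other two. Report those differences separately, with two-sided tests.

Changing one residue leaves WWTR1's other interaction domains intact. In virus-positive Merkel cell carcinoma, this kind of mutant can increase T antigen while wild-type decreases it. Myogenin may behave differently, so check. If wild-type hypothetically halved it and your mutant doubled it, your proposed calibrator would turn twofold repression into fourfold.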